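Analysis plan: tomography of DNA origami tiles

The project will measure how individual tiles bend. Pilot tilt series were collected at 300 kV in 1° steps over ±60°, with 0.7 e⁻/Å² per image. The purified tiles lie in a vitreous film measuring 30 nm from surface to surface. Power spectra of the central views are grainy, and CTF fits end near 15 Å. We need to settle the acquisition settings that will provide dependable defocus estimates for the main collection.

We will treat the short fits as a shortage of electrons and increase the dose per image. That choice would be doubtful for milled cells a few hundred nanometres thick. In those specimens, fitted resolution follows local thickness, probably because rings from different depths cancel, and added exposure mainly improves the confidence score. Our film spans only 30 nm of defocus, far too little to erase rings at 15 Å.

The total will stay at about 85 e⁻/Å². Using n = 120/increment + 1, we will collect 2° series with 61 images at about 1.4 e⁻/Å² each, and 3° series with 41 images at about 2.1 e⁻/Å² each. Neighbouring holes will be used, with the same nominal defocus and fitting settings.

For each untilted image, we will record the score and fitted resolution separately and inspect the agreement between modelled and observed rings. We will adopt the scheme whose fits extend furthest, provided that its tilt series align well and individual tiles remain traceable. Grid preparation will stay as it is.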